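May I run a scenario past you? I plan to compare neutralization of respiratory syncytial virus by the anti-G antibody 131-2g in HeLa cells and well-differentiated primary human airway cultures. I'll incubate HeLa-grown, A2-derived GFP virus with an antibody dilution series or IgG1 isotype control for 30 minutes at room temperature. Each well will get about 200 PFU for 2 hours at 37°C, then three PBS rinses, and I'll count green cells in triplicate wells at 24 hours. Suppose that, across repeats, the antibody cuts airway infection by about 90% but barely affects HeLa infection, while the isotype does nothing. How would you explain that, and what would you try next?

Your result would fit the virus using different attachment routes in the two cultures. HeLa cells offer abundant heparan sulfate, which binds G's heparin-binding region. The apical airway surface has little, and infection of ciliated cells depends more on G's central conserved region, where 131-2g binds, near the CX3C motif.

I first wondered whether antibody could run short or act too slowly. As a rough estimate, 1 µg/mL in 100 µL supplies 4 × 10¹¹ molecules, against perhaps 10⁷–10⁸ G molecules on virions, even allowing for many noninfectious particles. Soluble G is unlikely to close that gap. At typical association rates, binding takes minutes to tens of minutes, and both cultures receive the same mixture. Counts of up to about 200 cells are far from saturating a well, and 24 hours allows little secondary spread. Airway counts may be lower, but a repeated tenfold drop with an inactive isotype is convincing.

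I also considered whether this is peculiar to laboratory-adapted A2. Passage can favour heparan sulfate binding, but to explain away your result it would have to create the antibody-sensitive route in airway cells, which passage in cell lines would hardly select for. The epitope is well conserved, and HeLa growth avoids the G cleavage associated with Vero stocks. Patient isolates might differ in potency, but I would expect the same pattern.

I would conclude that 131-2g neutralizes by blocking a G interaction important in airway cells and dispensable in HeLa, so HeLa assays underestimate its activity. CX3CR1 is the leading candidate, although this experiment does not identify the receptor. Next, test CX3CR1 blockade or knockout in airway cultures, and soluble heparan sulfate in both systems, expecting it to inhibit mainly HeLa infection. Add an anti-F positive control, use cold binding and Fab fragments to distinguish attachment blockade from aggregation or mucus trapping, and then confirm with low-passage isolates and additional donors.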